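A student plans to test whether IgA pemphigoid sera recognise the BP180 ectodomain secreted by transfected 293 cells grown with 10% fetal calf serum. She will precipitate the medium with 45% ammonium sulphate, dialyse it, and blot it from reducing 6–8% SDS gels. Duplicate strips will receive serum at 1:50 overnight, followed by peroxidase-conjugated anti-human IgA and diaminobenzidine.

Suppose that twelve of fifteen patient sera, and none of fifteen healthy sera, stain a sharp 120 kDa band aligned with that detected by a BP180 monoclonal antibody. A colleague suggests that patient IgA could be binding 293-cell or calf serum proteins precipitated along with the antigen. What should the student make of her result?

Let's start with what is on each strip. A 45% ammonium sulphate cut brings down calf immunoglobulins and other serum and 293-cell proteins along with BP180, so our colleague has plenty of candidates. But the strips carry the same mixture, so if the conjugate bound calf immunoglobulin, or human IgA were generally sticky, we should see that with healthy sera too.

What might not cancel? Patients could have more total IgA, or more antibody to bovine proteins, than healthy donors. To fool us, though, that difference would have to produce one sharp band in twelve patients and no controls, exactly where the monoclonal finds BP180. Extra IgA should mainly raise the general background, and dietary anti-bovine antibodies occur in healthy people as well. The obvious calf targets, albumin and reduced immunoglobulin chains, also run well below 120 kDa. We would need a disease-associated contaminant that happens to co-migrate with a known autoantigen of this disease, which is unlikely.

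So we can reasonably conclude that IgA in twelve of the fifteen patients recognises the BP180 ectodomain. A strip of identically processed medium from untransfected cells would be a cheap confirmation, and we expect it to be blank at 120 kDa. The three negative patients may recognise conformational epitopes or other antigens.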